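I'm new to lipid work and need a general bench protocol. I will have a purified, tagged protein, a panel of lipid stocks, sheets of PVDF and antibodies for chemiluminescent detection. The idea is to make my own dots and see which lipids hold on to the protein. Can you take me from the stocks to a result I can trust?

The most important thing is to have your protein in the blocking buffer before the membrane goes in. Borrowing the western blot routine of blocking first can make real lipid spots weak, unreliable or invisible. A single, somewhat longer incubation makes them clearer and more reproducible, with the extra time possibly playing a part.

1. Dilute the lipids tenfold from 10 to 0.01 mg/mL in 65:35:8 chloroform:methanol:water. Apply 0.5–1 µL dots and let them dry for 30–60 minutes.
2. Freshly prepare 3% BSA or 5% skimmed milk in PBS with 0.1% Tween 20 (PBST), and add protein at 1–5 µg/mL.
3. Immerse the dry membrane directly and rock for 1.5 hours at room temperature.
4. Wash in PBST four times, for 10 minutes each.
5. Use primary and then HRP-conjugated secondary antibody, each for an hour in blocking buffer, repeating the washes after each. Image without saturating.

Run solvent, nonbinding lipids, an unrelated protein with your tag and a known binding pair as controls. Accept a new interaction once liposome sedimentation or microscale thermophoresis supports it.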